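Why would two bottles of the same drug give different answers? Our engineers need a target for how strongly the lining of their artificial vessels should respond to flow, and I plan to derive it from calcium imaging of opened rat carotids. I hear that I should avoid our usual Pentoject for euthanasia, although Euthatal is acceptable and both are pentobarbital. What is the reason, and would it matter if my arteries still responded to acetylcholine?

It would matter. Pentoject nearly abolishes flow-evoked endothelial calcium signalling in excised rat carotids while acetylcholine still works, so your target would be far too low.

The mechanism is unsettled. An ingredient, perhaps an excipient, may block flow-triggered release of the endothelium's own acetylcholine, a step that applied acetylcholine bypasses. Alternatively, pentobarbital itself may be responsible, with brands leaving different amounts in the artery.

Euthatal at 200 mg/kg intraperitoneally preserves the response, but CO₂ avoids the problem under either explanation. Derive the engineers' target from rats killed by approved CO₂ overdose.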